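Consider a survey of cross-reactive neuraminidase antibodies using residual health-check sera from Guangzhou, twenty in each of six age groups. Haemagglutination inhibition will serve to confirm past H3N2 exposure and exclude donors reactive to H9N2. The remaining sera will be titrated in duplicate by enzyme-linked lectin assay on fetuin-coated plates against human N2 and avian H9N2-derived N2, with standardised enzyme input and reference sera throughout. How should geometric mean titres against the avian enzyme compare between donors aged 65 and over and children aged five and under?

Human N2 came from an avian virus in the 1957 H2N2 pandemic, passed into H3N2 in 1968, and has drifted ever since. People aged 65 and over met the early, more avian-like forms and have had decades of infections to boost antibodies against conserved sites. Young children have met only recent N2, usually once or a few times, so their antibodies should be narrower and recognise the avian enzyme poorly, even when they inhibit recent human N2 well.

Poultry exposure in Guangzhou could give older donors antibodies through actual H9N2 infection. However, H9-reactive donors are excluded, and a few missed infections would be unlikely to drive a whole group's geometric mean. That exclusion also limits interference from anti-H9 antibodies if whole virus supplies the enzyme. Groups of up to twenty give an imprecise ratio but should reveal a difference of severalfold.

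Geometric mean titres against avian N2 should therefore be clearly higher in the oldest donors, with many of the children near or below the detection limit.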